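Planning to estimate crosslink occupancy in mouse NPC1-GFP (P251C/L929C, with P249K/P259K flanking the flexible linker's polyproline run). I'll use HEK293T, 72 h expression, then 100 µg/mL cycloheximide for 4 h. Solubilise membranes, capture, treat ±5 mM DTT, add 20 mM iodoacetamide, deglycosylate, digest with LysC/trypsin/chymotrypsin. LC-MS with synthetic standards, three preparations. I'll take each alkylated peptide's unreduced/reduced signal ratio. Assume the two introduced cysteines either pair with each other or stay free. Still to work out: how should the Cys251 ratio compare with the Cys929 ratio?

Without DTT, iodoacetamide labels only cysteines that were already free. With DTT, it labels the whole population, since 20 mM reagent exceeds the 10 mM thiol contributed by DTT. Each unreduced/reduced ratio therefore measures the free fraction at that site, and differences in peptide ionisation cancel because each peptide is compared with itself. Every crosslink consumes one Cys251 and one Cys929, so their free fractions must match.

Could the added lysines change this by disturbing folding? They sit in a flexible, presumably exposed linker, where lysine is usually well tolerated, so a large departure from the parent construct is unlikely. Even if they shifted occupancy somewhat, both cysteines belong to the same molecules and their ratios would move together.

The Cys251 and Cys929 ratios should therefore be equal within the scatter of the three preparations, with occupancy given by one minus that ratio. For example, 90% crosslinking would give about 0.1 for both.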